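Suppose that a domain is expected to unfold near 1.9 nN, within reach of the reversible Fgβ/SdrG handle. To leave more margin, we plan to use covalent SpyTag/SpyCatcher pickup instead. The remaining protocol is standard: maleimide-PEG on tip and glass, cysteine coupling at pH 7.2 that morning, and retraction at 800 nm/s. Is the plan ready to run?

The substitution changes how often the supporting parts are loaded. Where a part gains strength from loads that it survives, its performance in repeated use overstates what it can bear the first time.

Here those parts are the maleimide-thiol anchors. Fgβ/SdrG releases and spares them, and repeated stretching probably strengthens them by promoting hydrolysis of their succinimide rings. A covalent tether goes to failure on its first pull, with its rings probably still closed. It may therefore break before the domain unfolds.

The plan is not ready, because covalent pickup on these anchors should be expected to lower the maximum force. Keep Fgβ/SdrG if possible. Otherwise, run a pilot, accept only single tethers with the correct unfolding fingerprint, and count how many pass 1.9 nN. If too few do, try hydrolyzing both anchors in mildly alkaline buffer after coupling, then verify that forces rise and the protein remains folded.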